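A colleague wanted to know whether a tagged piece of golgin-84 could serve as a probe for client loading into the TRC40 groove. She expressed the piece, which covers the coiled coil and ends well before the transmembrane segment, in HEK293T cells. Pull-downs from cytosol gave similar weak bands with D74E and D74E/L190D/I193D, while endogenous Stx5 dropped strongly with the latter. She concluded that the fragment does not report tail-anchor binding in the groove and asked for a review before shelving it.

Her conclusion is sound. The same pattern with full-length golgin-84 would need more work, because its anchor has a central histidine and stays bound to the aspartate mutant. The negative patch may accommodate that anchor, and one would have to try D74E/L190K/I193K before calling the interaction groove-independent.

Her fragment stops before the anchor. It contains neither the transmembrane segment nor its histidine, so altered selectivity for tails cannot explain these bands. The usual reading of the control applies, and a charge-reversal experiment would not change her decision.

To close the record, she should divide fragment signal by bait signal in each lane and report the mutant value relative to D74E. The same calculation for Stx5 will document that the mutations reduced ordinary client binding in those samples. An empty-vector comparison will tell her whether the weak bands are simply sticking to the beads.

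She can then shelve the fragment. A better probe would carry a complete anchor from an ordinary client, such as emerin, whose trapping is lost with the groove mutations.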